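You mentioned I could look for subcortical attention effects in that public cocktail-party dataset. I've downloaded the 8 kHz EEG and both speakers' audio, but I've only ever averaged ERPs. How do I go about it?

You'll estimate a temporal response function for each speaker, which is the continuous-speech equivalent of an ERP and reads much like one. MNE-Python and NumPy are enough.

1. Take Cz against the averaged mastoids or earlobes, high-pass causally at 1 Hz, and notch out mains noise. Filter a copy causally at 30 to 1000 Hz for the brainstem.
2. Half-wave rectify each speaker's audio, then resample to 8 kHz. Repeat with the audio inverted, and later average the two results to reduce stimulus artifact.
3. Align audio and EEG, correcting for earphone delay and clock drift.
4. Zero the brainstem copy wherever either speaker pauses for over 490 ms. Pauses evoke attention-dependent cortical responses that can shift the baseline under wave V.
5. Fit both speakers together by frequency-domain regression, weighting trials by inverse EEG variance. Keep lags from about −150 to 350 ms.
6. Pool the conditions first and look for wave V around 6 to 9 ms. Mismatched audio and EEG give you the noise floor.
7. Compare the same passages attended and ignored, using peak-to-trough amplitude and latency in paired tests across listeners. If the dataset only matches voices, story differences could mimic attention.

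If wave V is faint, switch to an auditory nerve model regressor, which usually gives cleaner responses. Check the 1 Hz version for the large cortical attention effect around 100 ms, as this confirms your labels. Expect any brainstem effect to be small or absent, and distrust differences that begin before zero.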